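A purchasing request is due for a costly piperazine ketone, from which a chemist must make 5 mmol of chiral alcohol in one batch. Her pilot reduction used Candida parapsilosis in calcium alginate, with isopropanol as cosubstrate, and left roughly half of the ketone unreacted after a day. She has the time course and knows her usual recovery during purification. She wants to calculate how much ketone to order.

Isolated alcohol equals ketone charged times conversion X times recovery R, so she needs 5/(XR) mmol. But X depends partly on the ion that gels the beads. Fresh zinc alginate can carry sluggish ketones substantially further, so using the calcium value risks overbuying. Zinc's known drawback, faster decline on reuse, does not enter a one-batch calculation.

She should therefore cure matched beads for 12 hours in 2% w/v zinc chloride or calcium chloride, wash them, and measure 24-hour conversion, since evidence across substrates is thin. The order follows from the higher X with acceptable enantiomeric excess.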